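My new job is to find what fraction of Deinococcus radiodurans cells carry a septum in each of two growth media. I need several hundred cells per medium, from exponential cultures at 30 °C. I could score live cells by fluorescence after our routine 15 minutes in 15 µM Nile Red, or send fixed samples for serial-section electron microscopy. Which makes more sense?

With fluorescence, I'd be taking "no line" to mean "no septum". That goes wrong if a dye marks a cell's surface but misses its internal partitions. The wall probe BADA does just that in this species, for reasons unknown, making sisters look like one cell.

But the error requires a stain that leaves septa out. Mine is Nile Red, which needs no incorporation into wall. It diffuses through membranes and reveals all the septa under these conditions. Sectioning would cost far more work for the same tally.

I'll use the routine stain, wash, focus through each cell, and score both media by the same criteria.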